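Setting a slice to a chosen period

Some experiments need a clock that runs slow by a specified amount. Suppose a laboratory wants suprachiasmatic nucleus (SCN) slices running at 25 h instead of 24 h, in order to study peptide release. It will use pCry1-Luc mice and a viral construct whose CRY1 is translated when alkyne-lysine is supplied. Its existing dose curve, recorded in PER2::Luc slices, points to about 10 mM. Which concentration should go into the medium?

A CRY1 dose curve belongs partly to the reporter line in which it was recorded. PER2::Luc mice carry a fusion protein in place of one of CRY1's binding partners, whereas pCry1-Luc mice keep native PER2, and their SCN tends to respond more strongly. Reading 10 mM off the old curve could give nearly twice the intended lengthening, and a period near 26 h.

Shift the curve before choosing the dose. Between 1 and 10 mM, add 0.7–1 h to each PER2::Luc period increase, including any that were close to zero. Then choose the lowest concentration predicted to reach the target. For one extra hour, 1 mM becomes the first candidate, even if it previously seemed to do nothing. Avoiding the top dose also lowers the risk of damping the rhythm beyond measurement.

This adjustment rests on limited evidence, and the fusion has not been proved to be the cause. Before collecting peptide samples, try vehicle, 1 and 5 mM in both lines with one virus batch, and confirm that the new period holds for several cycles.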